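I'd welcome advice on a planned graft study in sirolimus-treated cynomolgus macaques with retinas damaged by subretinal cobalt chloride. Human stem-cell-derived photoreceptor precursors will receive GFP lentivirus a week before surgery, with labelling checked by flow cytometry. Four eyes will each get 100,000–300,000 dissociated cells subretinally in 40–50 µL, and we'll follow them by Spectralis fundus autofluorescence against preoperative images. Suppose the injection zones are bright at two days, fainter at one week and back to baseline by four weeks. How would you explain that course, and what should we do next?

Fundus autofluorescence records total blue-excited emission, including GFP, pigment epithelial lipofuscin and fluorescent debris. Brightness at two days is plausibly concentrated donor GFP, although dying cells and surgical changes can contribute. Substantial subsequent loss is expected because dissociated precursors survive poorly, cobalt-injured retina is an inflamed environment, and sirolimus alone may not prevent xenograft rejection.

The main question is how many cells could remain when the image returns to baseline. A 40–50 µL bleb covers very roughly 30–50 mm². If 3% of the dose survived, 3,000–9,000 cells would remain, or about 60–300 per mm². At roughly 50 µm² each, they would cover only about 0.3–1.5% of that area. Clumps might show, but scattered cells near or below the instrument's lateral resolution could easily disappear against an uneven, injured background, particularly with automatic brightness normalization. A biologically meaningful surviving population could therefore look identical to complete loss.

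Lentiviral expression can also decline as cells mature. Flow cytometry before surgery establishes initial labelling but not its persistence. Silencing is less likely than death to explain the first week's fading, but it could further hide survivors by four weeks.

The likeliest explanation is substantial early cell loss and dispersal, with any remaining graft falling below the detection limit. The course does not establish complete loss or identify rejection as the cause. Continue immunosuppression, check sirolimus troughs, and use registered OCT and fixed-sensitivity imaging to look for subretinal deposits and inflammation. At the endpoint, section through the mapped blebs and count intact cells with a human-specific nuclear marker validated against macaque tissue, alongside anti-GFP and recoverin or CRX. Human nuclear identity matters because GFP can appear in phagocytes or transfer to host cells. Add Iba1 and CD3 staining to assess rejection, and maintain a parallel labelled culture to check silencing. These results should precede any change in dose or immunosuppression.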